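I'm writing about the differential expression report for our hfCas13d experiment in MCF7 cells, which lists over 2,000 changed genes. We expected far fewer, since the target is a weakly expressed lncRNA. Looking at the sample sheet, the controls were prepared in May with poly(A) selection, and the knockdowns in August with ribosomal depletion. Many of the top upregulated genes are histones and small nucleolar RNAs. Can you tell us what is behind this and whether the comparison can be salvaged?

The difference in library preparation is almost certainly behind most of that list. Replication-dependent histone mRNAs and snoRNAs lack poly(A) tails, so poly(A) selection loses them while ribosomal depletion keeps them. They therefore look strongly upregulated in your knockdowns.

Unfortunately, this comparison can't give you a reliable result. Every control differs from every knockdown in both method and date, so batch correction cannot separate those effects from the knockdown.

- If you have RNA left, remake both groups together with one method. Ribosomal depletion is safer unless you know the lncRNA is polyadenylated.
- If only control RNA remains, prepare it with the August kit, ideally alongside a remade knockdown sample. This is the cheapest repair, but any differences from culturing months apart will remain.
- If the cells were grown at different times, I'd repeat the experiment, with at least three replicates of two targeting guides and a non-targeting guide, processed together. Aim for about 40 million read pairs each.

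In the meantime, you can restrict the analysis to exonic counts from polyadenylated protein-coding genes and renormalise, but treat any hits only as candidates to test in matched samples.

Before paying for more sequencing, confirm the knockdown by RT-qPCR with random priming, since the method change also distorts the lncRNA's own counts. Nothing here so far points to collateral activity from hfCas13d.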